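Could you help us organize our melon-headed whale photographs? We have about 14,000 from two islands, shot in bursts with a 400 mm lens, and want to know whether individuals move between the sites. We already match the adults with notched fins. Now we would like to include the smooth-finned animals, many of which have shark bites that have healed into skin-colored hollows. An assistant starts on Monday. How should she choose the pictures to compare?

Start her on the complete bursts, because selections made for fin matching may omit your best evidence. A skin-colored hollow can be faint side-on and clearer as the animal turns away, probably because shading reveals its depth.

1. Have her save anything with legible fin or body detail, whatever the heading, range, or cropping. Clear views of unmarked animals stay too.
2. Sort by surfacing and then by animal, choosing the best image of each body region for every side and angle.
3. Rate scar images by focus (1 excellent, 4 moderate, 9 poor) plus contrast (1 ideal, 3 reasonable, 9 poor). Totals up to 7 are good or better, 10 is fair, and 12 upward is poor.
4. For fins only, also add angle (1 perpendicular, 2 slight, 9 oblique) and visibility (1 complete, 8 obstructed). A perfect oblique shot totals 12, so this number must never eliminate scar images.
5. Accept a smooth-finned match between islands when two examiners agree on multiple marks, including a conspicuous one.

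This rests on limited observations in another species. Match one batch with and without oblique frames and count the extra confirmed matches.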